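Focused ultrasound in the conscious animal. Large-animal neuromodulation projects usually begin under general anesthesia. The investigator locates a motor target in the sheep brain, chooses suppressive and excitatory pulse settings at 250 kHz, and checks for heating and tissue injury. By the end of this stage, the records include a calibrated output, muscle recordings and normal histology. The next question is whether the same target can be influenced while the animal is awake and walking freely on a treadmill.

Records of this kind come from animals whose sensation and movement have been blunted by drugs. They describe what tissue withstands, but cannot show what a conscious sheep will ignore. If the settings are simply carried over, most animals may shake their heads or move abruptly, even when accustomed to the equipment. Scalp sensation is a plausible but unproven explanation, since skin is exposed before the skull attenuates the beam. The reactions need not mean pain.

The remedy is to titrate each animal. Begin by multiplying the free-water spatial-peak pulse-average intensity by skull transmission, about 0.26 here. Thus 54 W/cm² in water gives about 14 W/cm² in situ. Multiplying by a 5% duty cycle gives a temporal average of 0.7 W/cm², which can still disturb a sheep.

Before recording, deliver about ten seconds of suppressive pulsing or five excitatory bursts, testing each scheme separately. Whenever the animal reacts, reduce the intensity and repeat until it remains calm. Expect many animals to settle at 25–40% of the anesthetized setting, roughly 5 W/cm² in situ, and an occasional one near 10%. Working upward from a low setting is gentler, though untested.

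Log the final value and match it in that animal's off-target controls. Randomize on-target, off-target and no-ultrasound sessions, and film them to exclude unrelated movement.

Finally, verify that the dose works. Record electromyography bilaterally during steady walking, and express rectified amplitude in 30-second segments as percentage change from baseline. Look for a reversible drop opposite the sonicated hemisphere that controls do not show. It will probably be under a tenth, with no change in step count. An obvious jerk during excitation should first be read as disturbance.

The evidence behind these figures is narrow, so they serve for planning only. Repeat the tolerance test whenever species, restraint, frequency or beam path changes.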